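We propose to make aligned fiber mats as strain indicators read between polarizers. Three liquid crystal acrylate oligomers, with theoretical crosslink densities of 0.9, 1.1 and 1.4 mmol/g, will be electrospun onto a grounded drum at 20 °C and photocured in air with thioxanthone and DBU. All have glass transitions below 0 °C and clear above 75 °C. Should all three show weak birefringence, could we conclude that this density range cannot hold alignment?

Review. The inference treats a property of the finished network as the only influence on order that must first survive the network's formation. A material that sets late preserves whatever disorder has crept in, however well it would have held the original arrangement. Temperature affects both the setting and the disordering, so ambient collection is not a neutral choice.

Your densities describe complete reaction, and don't say when the fibers gel. All three could relax on the drum beforehand. You would then reject a range that can retain alignment, and move needlessly to stiffer networks.

Although one might expect heat to make matters worse, collecting these oligomers at about 50 °C can improve both birefringence and fiber definition. Faster curing is the likely explanation, though it is inferred and the benefit is unquantified. Please specify an infrared-heated drum near 50 °C, with 365 nm light at 0.4 W/cm², and an unheated partner for each formulation. Wash the mats in dichloromethane before microscopy, and confirm orientation by X-ray scattering. Question the density range only if alignment stays poor under conditions chosen for rapid gelation.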